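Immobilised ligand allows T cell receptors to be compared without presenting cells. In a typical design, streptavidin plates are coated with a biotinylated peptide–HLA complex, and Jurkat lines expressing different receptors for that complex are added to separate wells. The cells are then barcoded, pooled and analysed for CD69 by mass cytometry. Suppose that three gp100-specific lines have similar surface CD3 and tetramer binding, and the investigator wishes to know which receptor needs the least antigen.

A hasty result from one overnight harvest could rank all three receptors as equal when one needs roughly ten times more antigen. CD69 accumulates until it nears a plateau, which gives slowly responding cells time to close the distance. This happens within the cell, whatever presents the ligand or detects the antibody.

Harvest after about 4 hours instead. Coat triplicate wells with a dilution series of the complex, and include ligand-free wells and receptor-negative cells. Stimulate every line on anti-CD3 for the same period, since unequal responses there point to differences in general signalling capacity. Stop all wells together, and plot both CD69 signal intensity and percentage positive among live cells against coating concentration. At a response level shared by the rising curves, divide each line's required concentration by that of the most sensitive line.

The best interval is not established for this format. Test 2, 4, 6 and 20 hours, and adopt a time at which the strongest response exceeds background but is still increasing. Reserve overnight incubation for establishing whether a receptor responds at all.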